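A protein chemist would naturally expect that enriching the proteoglycan versican strengthens every part of its signal. But the column selects charged sugar chains, and in diseased aorta, clipped ends lacking those chains wash out early. Their signal falls. Any separation can mislead when part of the target lacks the property being selected.

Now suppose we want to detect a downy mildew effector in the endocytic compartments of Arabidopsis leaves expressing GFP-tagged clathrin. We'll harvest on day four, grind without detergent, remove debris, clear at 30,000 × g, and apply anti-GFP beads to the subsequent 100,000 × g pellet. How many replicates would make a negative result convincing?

Notice that we also select before measuring, and every replicate will repeat the same omission. Our column is the centrifuge, and our clipped ends may be endosomes, which probably retain clathrin in plants and sediment early. We could get a beautifully reproducible false negative.

In Nicotiana benthamiana infected with Phytophthora infestans, effectors co-purify mainly from the 30,000 × g pellet, even when both crude pellets contain bait and effector. For Arabidopsis, that is only a suspicion. So make the slower pellet your first choice, resuspend both without detergent, and capture them separately. Compare eluates from equal tissue, as total effector and effector per captured bait. Then set your replicate number from the variability of the better fraction.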